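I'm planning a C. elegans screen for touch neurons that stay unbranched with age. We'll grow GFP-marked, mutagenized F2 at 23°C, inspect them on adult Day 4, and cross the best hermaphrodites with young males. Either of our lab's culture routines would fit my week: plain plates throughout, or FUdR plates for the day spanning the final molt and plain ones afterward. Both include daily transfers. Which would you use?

Choose by what happens after the microscope, since you will need descendants from individuals that are already old. When a rare candidate is identified near the end of its reproductive life, its earlier husbandry can decide whether it becomes a strain or just an observation. Your candidates will have little self-sperm left, and every unsuccessful cross could remove an allele from your collection.

That might seem to favor plain plates, as FUdR inhibits DNA synthesis. However, what a treatment does while present need not predict what follows its withdrawal. In this particular case, a one-day exposure can leave Day 4 hermaphrodites producing more offspring with males than untreated ones do. We don't know why, and the finding has had little testing.

Use your second routine, with 25 µM FUdR starting 48 hours after egg preparation and ending with a wash onto seeded, drug-free plates at 72 hours. Keep to that window, because longer or earlier treatment has no established benefit. Check the size of the gain on your unmutagenized marker strain first. Then inspect at 144 hours, immobilizing without sodium azide, and give the chosen animals unmutagenized Day 1 males.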